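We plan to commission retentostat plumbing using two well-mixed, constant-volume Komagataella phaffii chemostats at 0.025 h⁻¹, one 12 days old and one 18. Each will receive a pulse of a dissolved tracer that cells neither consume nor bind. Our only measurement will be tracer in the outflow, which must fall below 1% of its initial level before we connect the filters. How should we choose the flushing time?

**Best answer**

Stagnant pockets are the usual worry, but your vessels are well mixed.

The unequal culture ages might also raise an eyebrow, because cells carry their history into later tests. Crowded melanoma cells, for example, form poorer tumours despite high viability. Likewise, a longer slow chemostat phase can raise this yeast's maintenance requirement and lower its survival in a retentostat. But that matters only when the readout depends on the cells' physiology. Yours is the dilution of an inert solute, which depends on flow and volume alone.

Use the ordinary rule of five volume changes, since medium washout is exactly what it describes. The fraction remaining is exp(−Dt), where D is dilution rate and t is elapsed time. At your rate, 200 hours leaves about 0.7%. Flush both vessels for that long, take your tracer reading, and connect the filters.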